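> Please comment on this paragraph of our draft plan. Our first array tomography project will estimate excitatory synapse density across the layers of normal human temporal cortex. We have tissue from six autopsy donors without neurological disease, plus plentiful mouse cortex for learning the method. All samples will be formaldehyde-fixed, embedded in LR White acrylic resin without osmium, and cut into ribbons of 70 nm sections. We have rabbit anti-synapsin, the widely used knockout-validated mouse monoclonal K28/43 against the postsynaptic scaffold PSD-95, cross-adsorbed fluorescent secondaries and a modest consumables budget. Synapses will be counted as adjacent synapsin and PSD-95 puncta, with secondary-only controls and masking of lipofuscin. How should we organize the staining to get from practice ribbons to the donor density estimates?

Your final number is paired puncta per tissue volume. For a synapse to enter that count, both proteins must survive the interval after death, remain recognizable after fixation and embedding, and bind antibody at the section surface. If either label fails, the synapse disappears from your estimate while remaining in the tissue.

False positives seem reasonably covered by the cross-adsorbed secondaries, secondary-only controls and lipofuscin masking. None of those reveals missed synapses, though. The tempting schedule is to perfect everything on mouse and then stain the donors, so I'm asking what success in mouse would establish.

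It would show that you can cut, stain and align ribbons. PSD-95 is highly conserved, so a species difference in sequence is not my main worry. Epitope availability is more troubling. Knockout validation establishes specificity in the preparation tested, without establishing sensitivity in resin-embedded autopsy cortex. As a matter of general knowledge about this method, excellent conventional antibodies often label acrylic sections poorly, and postmortem delay and immersion fixation can make that worse. I can't say that K28/43 will fail, but it is a real risk, and every count depends on it.

Complete failure would be obvious. Partial failure would leave convincing pairs and a plausible low density, with preservation differences posing as donor variation. Unpaired synapsin would not settle the matter, since inhibitory terminals also contain it. You need an independent view of the postsynaptic side.

I would therefore use mouse only to learn the handling, and move straight to a small human pilot before embedding everything or buying antibody in bulk. Buy one small aliquot of a different PSD-95 antibody suited to resin sections, and compare it with K28/43 on short ribbons from each donor. A guinea pig antibody would fit beside your rabbit synapsin. Look for puncta that persist through consecutive sections, and ask how many synapsin-apposed puncta each antibody finds that the other misses.

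Let that human comparison choose the antibody, then fix the protocol and stain all six donors across the layers in shared batches.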